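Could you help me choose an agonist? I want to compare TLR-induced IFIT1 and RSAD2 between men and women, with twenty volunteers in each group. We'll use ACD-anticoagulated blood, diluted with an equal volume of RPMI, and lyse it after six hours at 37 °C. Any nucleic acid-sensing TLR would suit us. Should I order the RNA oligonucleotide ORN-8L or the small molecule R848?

Your candidates share a receptor, TLR8, but differ in chemistry, and you'll be adding them to unfractionated material. Compounds that look interchangeable on a pathway diagram can behave quite differently in a complex sample. If yours barely induces the genes you measure, both groups will sit at baseline and a real difference could be missed.

That can happen with ORN-8L. Under your conditions, it and another oligonucleotide, CpG-C, can trigger chiefly IL-1/NF-κB genes and little or no interferon response, despite expectations from isolated mononuclear cells. R848 and its fellow small molecule R837 do induce interferon genes there. The reason is unsettled, and findings vary between labs.

Order R848, and expect inflammation too. Before recruiting, check in a few donors that both genes rise at least twofold over unstimulated blood, with recombinant IFN-α as a responsiveness control.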